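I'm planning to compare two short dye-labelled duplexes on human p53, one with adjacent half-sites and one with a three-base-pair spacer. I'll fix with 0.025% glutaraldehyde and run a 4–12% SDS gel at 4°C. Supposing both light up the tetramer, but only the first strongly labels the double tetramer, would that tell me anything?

The issue is whether a record of the original state can outlive destructive processing. It often can, because an assay may need just one sturdy feature. Coral symbionts killed by formalin reportedly still exclude a viability dye if they were alive beforehand, though this is unexplained.

Your record is the bound probe. Assume that SDS frees it all, given how poorly glutaraldehyde reacts with duplexes, and you'd mistake a spacing effect for background.

Short duplexes do stay with mildly fixed p53 on these gels, by an unknown mechanism. Your result would mean that adjacent half-sites favour DNA-bearing double tetramers. Don't heat the samples, overlay the dye scan with a protein stain, and divide double-tetramer dye by single-tetramer dye. Expect about 0.6 for adjacent sites, and 0.25 or less with your spacer.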